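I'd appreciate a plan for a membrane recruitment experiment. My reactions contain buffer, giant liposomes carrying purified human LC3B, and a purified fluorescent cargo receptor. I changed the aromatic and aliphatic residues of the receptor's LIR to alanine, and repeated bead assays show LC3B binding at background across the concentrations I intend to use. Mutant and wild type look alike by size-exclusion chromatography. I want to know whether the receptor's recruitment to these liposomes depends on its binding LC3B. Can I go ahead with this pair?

Yes, that pair will answer your question. Double-alanine mutants can mislead in cells, where a protein that has lost LC3B may continue working through other ATG8 family members. For that setting, you would add a short deletion spanning the core and its C-terminal flank and screen both mutants against all six paralogs. Your mixture contains LC3B as its only ATG8, and you have shown that the mutant fails to bind it. Nothing is present to substitute, so you need neither the extra construct nor the panel.

1. Split one preparation of LC3B liposomes between wild type and mutant, so that both encounter the same lipid composition and LC3B density.

2. Prepare matching liposomes without LC3B. These reveal any direct affinity of the receptor for the membrane.

3. Measure the concentration and labeling efficiency of both proteins, and spin out aggregates. Add equal concentrations, staying within the range covered by your bead assays.

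4. Let the signal reach a plateau, then image the vesicles at their equators with identical settings and no saturated pixels. Select vesicles without looking at the receptor channel.

5. For each vesicle, subtract the nearby solution intensity from the rim intensity and correct for labeling efficiency. Then subtract the mean value for that same protein on bare liposomes.

6. Divide the mutant's corrected signal by the wild type's. Repeat with independent liposome preparations, treating each preparation as one replicate.

If wild type accumulates only on LC3B liposomes while the mutant stays at the bare-liposome level, you can conclude that recruitment in this system depends on the LIR binding LC3B. If both proteins coat the vesicles equally with or without LC3B, direct lipid binding is the likely explanation. Should the mutant show some LC3B-dependent signal, lower the LC3B density, since a crowded surface can amplify very weak binding.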